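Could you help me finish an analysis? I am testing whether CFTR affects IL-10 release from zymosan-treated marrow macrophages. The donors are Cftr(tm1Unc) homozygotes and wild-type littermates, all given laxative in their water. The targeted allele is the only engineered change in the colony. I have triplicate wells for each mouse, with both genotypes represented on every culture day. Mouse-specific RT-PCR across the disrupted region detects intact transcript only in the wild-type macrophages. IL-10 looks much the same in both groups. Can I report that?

Yes, you can analyze this as an ordinary knockout comparison. A normal response becomes hard to interpret when the donors are gut-corrected with FABP-hCFTR, because their macrophages express human CFTR that mouse primers overlook. Your colony carries only the targeted allele, so there is no human gene to express. Your RT-PCR is an appropriate check, and you need neither a human assay nor different donors.

1. Average the triplicates to give one value per mouse, since wells from one donor are not independent replicates.
2. Log-transform the concentrations if their spread increases with the mean.
3. Fit a model with genotype and culture day, so that variation between days does not obscure the comparison.
4. Plot each donor and report the genotype difference, or ratio, with its 95% confidence interval.

If that interval excludes changes large enough to matter, conclude that losing CFTR has little effect on IL-10 release at this zymosan dose and time point. If it is wide, call the result inconclusive. In that case, more donors would improve the estimate.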